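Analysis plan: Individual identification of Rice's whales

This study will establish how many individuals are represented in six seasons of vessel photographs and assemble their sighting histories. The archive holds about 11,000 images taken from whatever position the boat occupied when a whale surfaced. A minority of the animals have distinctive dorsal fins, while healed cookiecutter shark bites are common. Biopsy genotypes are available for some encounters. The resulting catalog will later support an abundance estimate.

**Retention.** Any image with a legible fin or body feature will be retained, regardless of heading, range, or whether the fin appears. Clear images of unmarked whales will also stay. We will not impose the customary broadside requirement, which was designed for fin outlines. Bite scars are depressions that may be more apparent from ahead or behind, probably through shading. Removing those views could conceal resightings and create duplicate identities that bias abundance upward.

**Selection.** Images will be grouped by surfacing and then by individual. Each body region will be represented by its best image from every side and angle obtained. Oblique and perpendicular images will never be treated as duplicates.

**Grading.** Four components will be recorded separately.

| Component | Scores |
|---|---|
| Focus | 1 excellent, 4 moderate, 9 poor |
| Contrast | 1 ideal, 3 reasonable, 9 poor |
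| Angle | 1 perpendicular, 2 slight, 9 oblique |
| Fin visibility | 1 complete, 8 obstructed |

Body-mark quality will be the sum of the first two only (2–4 excellent, 5–7 good, 10 fair, at least 12 poor). Fin quality will be the sum of all four (4–6 excellent, 7–9 good, 10–11 fair, at least 12 poor). Because every oblique image necessarily rates poor for fins, that rating will have no bearing on its use for scars.

**Matching.** A searchable database will hold view, mark type, body location, and scar count. Each match will need two examiners' agreement and at least one conspicuous feature, with multiple body marks wherever the fin is indistinct.

**Validation.** The advantage of oblique views has not been quantified, so we will match a subset with and without them and report the difference in confirmed matches. Working limits for angle and distance will come from tracing known scars across surfacing sequences. Genotypes will provide an independent check on identity. Scars can last years, but loss rates are unknown, so persistence will be examined on whales with distinctive fins.

**Abundance.** Capture-recapture analysis will use its own subset, chosen by consistent quality criteria unrelated to an animal's markings.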